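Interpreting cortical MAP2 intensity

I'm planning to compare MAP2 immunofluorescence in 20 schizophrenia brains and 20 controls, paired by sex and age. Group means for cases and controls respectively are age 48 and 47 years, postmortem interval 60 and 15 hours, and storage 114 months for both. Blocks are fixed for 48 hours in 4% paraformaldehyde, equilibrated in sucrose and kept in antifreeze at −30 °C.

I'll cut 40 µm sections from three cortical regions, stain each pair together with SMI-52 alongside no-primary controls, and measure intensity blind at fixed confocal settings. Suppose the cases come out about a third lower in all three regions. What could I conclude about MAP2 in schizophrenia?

You could conclude that these case sections have less MAP2 immunoreactivity, but you could not attribute that to schizophrenia, because diagnosis is confounded with postmortem interval.

The cases waited an average of 60 hours before preservation, against 15 for controls. MAP2 is readily degraded after death by proteases such as calpain, and its dendritic staining fades and redistributes over hours to days. An extra 45 hours pushes in the observed direction and could plausibly explain the whole reduction. It would also affect all three regions, so their agreement does not favour a disease effect. Paired staining, blinding and fixed settings ensure a fair measurement of what remains, but cannot recover protein lost before fixation.

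Plot intensity against postmortem interval within each group, and compare cases and controls wherever their intervals overlap. If there is little overlap, adding interval as a covariate cannot reliably separate the two effects. The best remedy is to rematch the pairs on postmortem interval before you cut any sections.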